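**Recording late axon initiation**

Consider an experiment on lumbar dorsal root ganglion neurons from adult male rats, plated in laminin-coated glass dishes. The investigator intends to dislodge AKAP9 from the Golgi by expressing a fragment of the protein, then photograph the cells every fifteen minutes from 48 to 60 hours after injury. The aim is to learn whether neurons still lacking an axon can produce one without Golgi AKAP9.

The fragment shortens the survival of these neurons too much for such recordings, and belongs in brief assays on healthy cells. Begin instead with CRISPR knockout, validated by AKAP9 and GM130 staining at 48 hours, alongside a non-targeting guide. Count deaths apart from living neurons that fail to initiate, since the two are easily confused. Knockout allows filming this late, although it may only defer the damage if Golgi AKAP9 loss is itself harmful, which remains unresolved. Monitor survival a day beyond the movie, and accept a defect only when it equals control survival.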